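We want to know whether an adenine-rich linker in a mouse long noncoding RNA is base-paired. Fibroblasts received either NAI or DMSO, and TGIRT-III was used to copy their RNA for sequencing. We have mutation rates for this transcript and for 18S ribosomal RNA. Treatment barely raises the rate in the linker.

A mutation requires an adduct to form and then be misread. Thus, approximately, treated rate − control rate = f × k, where f is flexibility and k combines that base's modification and misreading efficiencies.

Pooled normalization assumes equal k. Yet with NAI and TGIRT-III, adenine's k may be smallest, despite its strength in other SHAPE protocols. A quiet linker therefore need not be paired.

Evidence is sparse, so estimate each base's k from its mean increase at accessible, unpaired 18S positions. Divide by k only if adenine still distinguishes pairing and agreement with the known structure improves.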